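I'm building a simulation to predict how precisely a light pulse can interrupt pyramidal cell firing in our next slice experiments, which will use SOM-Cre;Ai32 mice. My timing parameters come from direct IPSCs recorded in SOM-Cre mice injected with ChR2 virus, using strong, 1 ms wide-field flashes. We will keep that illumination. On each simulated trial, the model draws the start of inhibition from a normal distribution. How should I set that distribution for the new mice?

Move the distribution later and keep its width. Reporter expression can delay axonal firing, but under strong flashes the delay should repeat across trials, and SD(L + c) = SD(L). Widening the distribution too would make your model underestimate precision.

Use a mean equal to the viral mean plus c, and retain the viral within-cell standard deviation. Estimate c as the difference in mean latency between pilot Ai32 cells and your viral cells. Unchanged jitter has support from only one pathway, so check it in those pilots' single sweeps.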